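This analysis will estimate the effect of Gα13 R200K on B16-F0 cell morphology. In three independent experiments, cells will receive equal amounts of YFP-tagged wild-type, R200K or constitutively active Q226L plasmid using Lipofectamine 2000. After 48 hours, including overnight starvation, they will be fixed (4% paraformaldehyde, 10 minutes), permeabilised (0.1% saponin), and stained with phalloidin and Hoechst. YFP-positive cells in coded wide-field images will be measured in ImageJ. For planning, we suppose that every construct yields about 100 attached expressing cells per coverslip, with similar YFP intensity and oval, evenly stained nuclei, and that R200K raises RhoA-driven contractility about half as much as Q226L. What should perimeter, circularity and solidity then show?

R200K cells should show a smaller perimeter and higher circularity and solidity than wild type, with Q226L shifted further. RhoA-driven contraction retracts protrusions, shortening the outline and removing its indentations. R200K should lie between the other two, though not necessarily halfway, because shape need not track contractility linearly.

Dying cells also round up, but toxicity sufficient to shift these averages should leave fewer attached cells or condensed, fragmented nuclei. Here, cell numbers match and nuclei look healthy, at similar expression levels. The rounding can therefore be read as an effect of the substitution on cell shape, comparing constructs by their means from the three independent experiments.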